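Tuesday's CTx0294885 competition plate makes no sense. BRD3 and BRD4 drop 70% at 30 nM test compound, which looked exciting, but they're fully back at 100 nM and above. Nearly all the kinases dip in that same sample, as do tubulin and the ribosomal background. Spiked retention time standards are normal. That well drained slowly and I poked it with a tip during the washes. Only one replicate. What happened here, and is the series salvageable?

You most likely lost beads when you poked that well, or recovered less because it clogged. Tubulin and ribosomal proteins falling too indicates general sample loss, normal standards argue against an LC-MS fault, and real competition wouldn't vanish at higher doses.

The series is usable as a pilot:

1. Exclude the 30 nM point, record why, and refit the rest. Don't rescue it by normalising.
2. Compare the BRD3 and BRD4 drop with that well's median drop. Similar values support simple loss, and the higher doses already show no BET competition.
3. Repeat in duplicate if you need that point, or test 10, 30 and 100 nM against DMSO.

Next time, clear the lysate harder and spin slow wells through. Check that well's filter for a puncture, too.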